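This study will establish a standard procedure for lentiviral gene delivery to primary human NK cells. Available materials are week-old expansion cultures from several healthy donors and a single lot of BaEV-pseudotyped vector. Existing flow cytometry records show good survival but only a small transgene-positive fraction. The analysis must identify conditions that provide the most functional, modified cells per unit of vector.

The usual approach is to escalate the dose or add a commercial enhancer, but both leave the medium at about 0.8 centipoise (cP), well below the best viscosity for transduction. Thickening to about 3 cP can give roughly five to eight times as many positive cells. Final viscosity will therefore be our main variable.

1. We will retain BaEV, because thickening does little for VSV-G, whose receptor is scarce on NK cells. We will titre on NK cells, since HEK293T cells understate BaEV activity.

2. We will prepare 3% methylcellulose of roughly 56 kDa in basal medium and time 0.1–0.8% dilutions through a capillary viscometer at 37°C. Viscosity in cP is approximately 0.69 × sample time / water time. Because the relationship is nonlinear and varies with grade, we will interpolate log viscosity against concentration.

3. Each donor's cells will be divided among unthickened medium and 2, 3 and 5 cP, bracketing the expected peak. Stock volume will equal final volume × target concentration / stock concentration, counting the liquid supplied with cells and vector.

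4. Each well of a 96-well plate will receive 100,000 cells, a fixed vector dose and 100 U/mL IL-2 in 200 µL. Enhancers will be excluded because they add nothing to thickened medium.

5. After 24 hours, we will wash with warm medium and continue culture. Longer exposure brings no advantage.

6. On day nine, once misleading early signal from pseudotransduction has faded, we will measure viability, percentage positive and absolute viable positive cells. Comparisons will be paired within donors, and we will confirm target killing.

7. We will repeat with decreasing vector doses, since saturation can conceal a gain. If none appears, we will check receptor expression and final viscosity.

We expect no detectable toxicity, but the evidence is small-scale and in vitro. Clinical production, closed systems and in vivo use would need separate validation.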